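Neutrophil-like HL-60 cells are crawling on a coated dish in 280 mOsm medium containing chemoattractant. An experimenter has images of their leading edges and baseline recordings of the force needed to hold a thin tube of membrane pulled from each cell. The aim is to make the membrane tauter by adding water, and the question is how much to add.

The natural first try is an equal volume of water, since an ideal osmometer would swell and stretch its membrane. But that argument assumes the cell cannot compensate.

Start instead from the measurement. A tube of radius r, bending rigidity B and apparent tension T costs πB/r + 2πrT in energy per unit length. Minimizing over r gives F = 2π√(2BT), so T = F²/(8π²B), with B ≈ 2.7 × 10⁻¹⁹ J. Osmolarity appears nowhere, so its effect must be measured.

Expect these cells to keep their force and polarity at 140 mOsm, perhaps through membrane reservoirs or volume regulation. At 70 mOsm, expect roughly doubled tension and collapsed polarity.

Conserving solute gives the water required, V(C₀/C − 1), for volume V, initial osmolarity C₀ and target C. Reaching 70 therefore takes three volumes. Try several targets at constant chemoattractant, measure the same cells beforehand and five minutes afterward, and adopt the mildest dilution that reproducibly increases F.

Evidence at 140 mOsm is thin and laboratories disagree, so include that dose in your own series.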